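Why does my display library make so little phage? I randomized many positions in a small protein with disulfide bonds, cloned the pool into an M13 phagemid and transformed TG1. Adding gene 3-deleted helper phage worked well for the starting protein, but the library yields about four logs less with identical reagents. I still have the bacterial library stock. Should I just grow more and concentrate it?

Move phage production into an F-negative strain that already carries the helper as a plasmid. TG1 has F pili, through which released phagemids may spread harmful variants among producers. A larger culture leaves that route open, and your starting protein never tested those variants.

Transform DH5alpha with the kanamycin-resistant helper DNA and make the cells electrocompetent, since they cannot be infected. Grow your TG1 library without helper, purify its plasmids and electroporate them into those cells. Three transformants per clone retain about 95% of an evenly represented pool.

After recovery, grow overnight at 32°C in a non-baffled flask with 50 µg/mL ampicillin and 70 µg/mL kanamycin. Titer the supernatant on TG1, expecting 10^10 to 10^11 ampicillin-resistant units per mL and over 1,000-fold fewer kanamycin-resistant units. After each selection, infect TG1, purify the plasmids and electroporate again.

The evidence covers few scaffolds, and reinfection remains a hypothesis. To check your case, superinfect parent, library and mixed cultures. A mixture yielding far below its parent share indicates that the library suppresses other cells.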